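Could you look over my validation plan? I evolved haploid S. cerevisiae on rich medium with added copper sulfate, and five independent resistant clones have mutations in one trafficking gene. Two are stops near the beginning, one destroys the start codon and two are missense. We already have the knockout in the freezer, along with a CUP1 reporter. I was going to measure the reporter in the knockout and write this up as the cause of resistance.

Make the evolved alleles themselves your test. Early stops and start losses do not guarantee complete loss of function. Your knockout could match them on the reporter, or on another metal, and still be more copper sensitive than wild type. How often that happens is unknown, so check directly.

1. Edit a stop, the start loss and a missense change separately into the ancestor's native locus, altering nothing else. Give the control any marker you use.
2. Spot tenfold dilutions of the ancestor, reconstructions, evolved clones and knockout on your original copper medium and on medium without added copper.
3. Call an allele sufficient if it reproduces its clone's resistance. Call it equivalent to the knockout only if they match on copper too. A sensitive knockout does not eliminate the gene.
4. Backcross, look for 2:2 segregation, and sequence pools of about twenty resistant and twenty sensitive spore clones. Causal or tightly linked variants should approach 100% and 0% of reads. This also helps locate other contributors if an edit falls short.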